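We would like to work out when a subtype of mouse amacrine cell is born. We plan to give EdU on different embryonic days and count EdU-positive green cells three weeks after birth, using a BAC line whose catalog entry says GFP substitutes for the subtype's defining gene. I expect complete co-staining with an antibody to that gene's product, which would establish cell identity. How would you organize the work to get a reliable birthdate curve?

Settle identity first, because wrongly green cells would contribute their birthdates to your curve. Complete co-staining may not expose them. A BAC can keep a small native coding segment, and the resulting GFP fusion can be stained by the very antibody meant to verify it. That occurs in another retinal line, so check yours.

1. Amplify and sequence the junction between the 5′ untranslated region and GFP. Compare any in-frame native residues with the immunogen.
2. Stain carriers and noncarriers in one batch without anti-GFP, looking for staining peculiar to carriers.
3. Until the antibody is cleared, use an independent amacrine marker, accounting for other cells it labels. Pair it with native protein in noncarriers and GFP in age-matched carriers. Compare the marker-positive share of each population, and the share of marker cells each covers, at harvest age and an earlier stage.

Matching fractions support agreement between populations, but cannot identify an individual EdU-positive cell. Attribute the curve to your subtype only after this validation, and describe the evidence as population-level.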